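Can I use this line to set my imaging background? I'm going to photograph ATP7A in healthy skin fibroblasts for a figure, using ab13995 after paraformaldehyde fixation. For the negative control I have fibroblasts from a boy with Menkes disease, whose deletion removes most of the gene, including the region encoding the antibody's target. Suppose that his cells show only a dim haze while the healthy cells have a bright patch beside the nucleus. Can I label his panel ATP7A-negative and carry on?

Yes, that is the expected result and the right label.

A blank image needs further work when the cells carry a missense variant. Those cells may still make full-length ATP7A, and some give a normal Western band despite showing no convincing fluorescence. A line like that has to be blotted beside healthy and deleted cells before anybody calls it null.

Your patient's deletion removes the sequence encoding what the antibody recognises. His cells cannot make that target, so there is no unseen pool of it for a blot to uncover. This is just the sort of line against which the ambiguous ones are judged, and it needs no extra experiment to serve as your control.

Fix and stain both cultures together, with the same antibody dilutions. Choose an exposure that does not saturate the healthy cells, keep it for both, and apply identical display adjustments. Treat the haze in the deleted cells as background and the healthy signal above it as ATP7A. Label the panel "ATP7A-deleted negative control" and finish your figure.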